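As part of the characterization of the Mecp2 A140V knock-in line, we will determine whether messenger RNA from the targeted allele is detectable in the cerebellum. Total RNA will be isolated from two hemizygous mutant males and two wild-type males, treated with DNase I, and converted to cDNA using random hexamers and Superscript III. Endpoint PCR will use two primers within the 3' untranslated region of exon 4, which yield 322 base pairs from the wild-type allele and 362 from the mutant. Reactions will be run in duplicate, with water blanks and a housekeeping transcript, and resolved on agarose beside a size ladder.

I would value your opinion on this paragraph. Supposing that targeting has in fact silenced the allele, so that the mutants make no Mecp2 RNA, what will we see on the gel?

Both primers lie within one exon, so genomic DNA from a mutant would give the same 362 base pair product as its cDNA. Extraction carries over some DNA, particularly from a tissue as rich in nuclei as cerebellum, and neither the water blank nor the housekeeping reaction would reveal it. The question is how much survives the DNase.

As a rough estimate, 50 ng of input RNA containing 1% DNA carries about 80 copies of an X-linked locus from a male. A working digestion that removes 99% or more leaves about one copy or fewer. A visible band needs roughly tens of starting copies at 30 cycles, although a few can suffice at 35 to 40. Carryover could therefore produce a faint or sporadic band in a heavily cycled reaction, but a strong one at moderate cycle numbers would require a poor digestion. Wild-type cDNA should supply thousands of copies.

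The other steps offer little route to a false signal. Random hexamers and Superscript III can copy residual DNA, but do not appreciably amplify it. Leftover DNase, or heating with its divalent cations, could damage the template, but that would also weaken the wild-type and housekeeping products. Hemizygous males have no second allele to contribute, and stray wild-type material would run at 322 base pairs.

If the allele is silent, the expected gel shows a clear 322 base pair band in both wild types, no convincing Mecp2 band in either mutant, housekeeping bands in all four animals and empty water lanes. The design should thus reveal the silencing. The paragraph would be improved by specifying about 30 cycles and a reaction without reverse transcriptase for each RNA, so that any faint 362 base pair product can be recognized as residual DNA.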